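A hasty reader might decide that zebrafish replace sensory hair cells without cell division. After a day of drug damage, the cells return, yet a DNA replication label supplied afterwards may mark no more of them than usual. Their precursors probably copied their DNA during the exposure.

Pupil recordings can mislead similarly. A motion illusion can briefly narrow the pupil, but an analyst who drops the first second sees only the recovery and calls it dilation. In both cases, observation starts after the informative event.

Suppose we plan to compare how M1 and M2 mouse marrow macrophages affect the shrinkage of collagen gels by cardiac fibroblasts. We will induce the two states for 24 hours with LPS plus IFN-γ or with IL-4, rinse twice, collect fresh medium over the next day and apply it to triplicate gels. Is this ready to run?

This collection also opens late, like the label and the trimmed recording. In human THP-1 macrophages, changing the medium at 24 hours discards the M1 cytokine burst and can erase differences in compaction. Mouse cells may do likewise. Simply using earlier medium won't do, because the inducing agents themselves affect gels.

So first assay both days' media from three batches, including TNF-α, IL-1β, IL-18 and IL-6. If the distinguishing cytokines fade, rebuild each first-day mixture from recombinant proteins, omitting the agents. Confirm that restoring the agents reproduces the original medium's effect, then compare the mixtures alone.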